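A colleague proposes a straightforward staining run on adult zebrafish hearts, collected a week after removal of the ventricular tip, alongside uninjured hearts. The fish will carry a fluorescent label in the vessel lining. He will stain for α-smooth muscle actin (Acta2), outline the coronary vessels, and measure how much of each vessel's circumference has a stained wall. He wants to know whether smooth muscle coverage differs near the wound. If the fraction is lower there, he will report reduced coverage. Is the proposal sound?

Yes, it is. Acta2 causes trouble in these hearts when it is used to judge fibroblast activation, because adult zebrafish fibroblasts respond to resection without detectably inducing it. Answering that question takes fibroblast reporter counts and activation genes such as postnb and fn1a/b. His question concerns the smooth muscle around identified vessels, and Acta2 is a good marker of that tissue in zebrafish. Nothing in his conclusion depends on whether fibroblasts express it.

He should stain both groups in one batch, include his usual control without primary antibody, and keep the imaging settings constant. For each vessel, he should divide the length of the perimeter covered by Acta2+ wall by the total perimeter. Vessels should be compared at similar diameters and in corresponding regions, since the smallest normally have little smooth muscle. He should then average within each heart and treat the fish as the replicate.

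I would approve the run as proposed. If the fraction falls near the wound, he should report it as lower vascular smooth muscle coverage.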